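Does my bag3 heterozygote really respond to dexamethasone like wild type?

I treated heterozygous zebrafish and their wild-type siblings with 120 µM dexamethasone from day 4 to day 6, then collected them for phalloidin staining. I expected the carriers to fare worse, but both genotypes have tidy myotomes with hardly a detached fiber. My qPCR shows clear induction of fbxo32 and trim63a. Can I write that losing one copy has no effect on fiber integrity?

Dexamethasone-treated larvae can have normal-looking fibers even while their atrophy genes are switched on. They spend most of their time still, so weakened fibers probably never bear enough force to come loose. Two scores near zero therefore cannot establish equal strength. Warming the fish just before fixation stimulates swimming and can expose a difference.

1. Set up eight groups, covering both genotypes, drug or vehicle, and heat or no heat. Include at least 20 larvae in each across three independent experiments.
2. When dosing ends, keep the heated groups at 39 °C for 1 hour, **awake and swimming freely**. Measure the medium itself, and use equal volumes and timing. Leave the others at 28.5 °C.
3. Watch whether the genotypes swim similarly, because sluggish carriers could look falsely protected.
4. Note any deaths, and only then add 0.2 mg/mL tricaine. Fix promptly in 4% paraformaldehyde for at least 18 hours at 4 °C.
5. Stain, code the samples, and count fibers that have recoiled from somite boundaries, leaving curled stumps and gaps.
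6. Sort larvae into classes of 0, 1–6, and 7 or more detachments. Use a chi-square test, or an exact test for sparse counts.

These conditions rest on thin evidence, so try a small batch first. You want mild damage in treated wild types and nearly none in vehicle controls. Cut the time if fish die or every group is badly torn. If nothing detaches, recheck both atrophy genes in unheated siblings before pushing harder. Avoid warming fish before dosing, which can protect them.

If heated carriers tear in vehicle too, they have some fragility that does not require the steroid. Heat also stresses proteins directly, which matters for a co-chaperone such as Bag3, so word your conclusion as susceptibility to detachment under heat challenge.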